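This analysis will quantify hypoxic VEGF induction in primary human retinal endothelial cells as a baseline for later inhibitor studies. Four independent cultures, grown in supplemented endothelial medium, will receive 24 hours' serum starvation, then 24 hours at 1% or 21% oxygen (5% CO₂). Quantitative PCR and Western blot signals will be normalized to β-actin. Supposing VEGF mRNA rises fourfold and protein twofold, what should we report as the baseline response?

I first wonder whether starvation followed by hypoxia leaves me measuring dying cells. Primary endothelial cells dislike serum withdrawal, but both arms undergo it, and these largely glycolytic cells usually tolerate a day at 1% oxygen. Detached cells mostly leave with the wash, taking both their VEGF and their actin. To manufacture a fourfold rise, injury would have to be extensive and specific to hypoxia, with obvious monolayer loss and poor RNA yield. Ordinary HIF-driven induction is much likelier.

Next I consider what the medium and plastic do. Endothelial supplements can contain VEGF itself, hydrocortisone that dampens its expression, and heparin that displaces it from surfaces, but both arms share that history, and carryover should fade after the medium change and two days. Plastic releases dissolved oxygen early on, and washing in air begins reoxygenation, though VEGF message and protein outlast a prompt harvest. The step that affects interpretation is discarding the medium, because VEGF is secreted. Assuming I blot lysates, I see only the cell-associated pool, which need not rise as much as the message.

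Finally, I ask whether hypoxia moves β-actin. Its transcript would have to fall by 75%, and its protein by half, to explain these results entirely. A modest drift could alter the exact ratios, but changes that large are unlikely and would show as a two-cycle Ct shift at equal RNA input or weaker bands at equal loading.

I would report a fourfold increase in VEGF mRNA and a twofold increase in cell-associated VEGF protein after 24 hours at 1% versus 21% oxygen in serum-starved cells, each normalized to β-actin across four cultures. The two figures are compatible, and each serves as the baseline for its own readout in the inhibitor studies.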